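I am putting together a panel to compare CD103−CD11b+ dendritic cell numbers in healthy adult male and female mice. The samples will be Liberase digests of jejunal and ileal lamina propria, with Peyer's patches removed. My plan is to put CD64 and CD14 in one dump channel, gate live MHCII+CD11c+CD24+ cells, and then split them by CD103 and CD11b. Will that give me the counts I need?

Keep your dump channel and gate as planned. The tissue decides this, and yours is healthy small intestine, where all CD14+ antigen-presenting cells are also CD64+. Excluding CD14 therefore costs you no dendritic cells.

In healthy mouse colon, the same CD64− gate contains CD14+CD26+ dendritic cells and CD14+CD26− macrophages, and you would need both markers to separate them. Small-intestinal lamina propria lacks both subsets, so you do not need that extra split. Go ahead with your panel and compare matching segments between the sexes.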